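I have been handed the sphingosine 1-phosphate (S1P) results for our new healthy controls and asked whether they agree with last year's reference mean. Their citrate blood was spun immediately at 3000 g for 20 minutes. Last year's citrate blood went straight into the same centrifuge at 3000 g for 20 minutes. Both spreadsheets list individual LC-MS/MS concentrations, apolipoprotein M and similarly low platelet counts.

My first question is whether the reference needs converting. It might if the preparations differed. A very gentle spin leaves platelets and much more S1P. A moderate one can remove them, though that varies between labs and needs counts to confirm. A long, hard one can bring S1P slightly back up, possibly from compressed erythrocytes. Labs disagree about that pattern, so it should be checked on split fresh blood whenever a protocol changes.

Ours did not change. Both groups had the same force, duration, anticoagulant and centrifuge, and their platelet counts agree. Whatever the hard spin adds should be present in both. I can use last year's mean as it stands and make the ordinary comparison.

1. I will confirm that the spreadsheets use the same units and handle the nominal 10% citrate dilution identically.
2. I will review the quality controls for drift between years, and confirm that both runs used deuterated S1P and calibrators in fatty-acid-free albumin.
3. I will plot both distributions and trace any odd values to their sample records.
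4. Since apolipoprotein M is available, I will calculate its Spearman correlation with S1P. Roughly 0.6 would be unsurprising in healthy donors. High S1P with a weak correlation would make me look for clotting or contamination.
5. I will calculate d = mean(ln(new)) − mean(ln(reference)). These are different people, so I will use a Welch interval, with standard error √(s1²/n1 + s2²/n2), taking each group's size and standard deviation of logs.
6. I will exponentiate d and its 95% limits to get the ratio of geometric means, then compare that interval with our usual acceptance limits.

My report will give both means, the ratio and the shared protocol, with no centrifugation multiplier.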